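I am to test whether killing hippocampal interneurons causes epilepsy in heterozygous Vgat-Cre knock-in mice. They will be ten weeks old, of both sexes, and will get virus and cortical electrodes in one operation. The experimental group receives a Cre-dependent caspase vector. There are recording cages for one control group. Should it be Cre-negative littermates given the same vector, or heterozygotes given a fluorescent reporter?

With the first option, only my experimental animals have an edited GABA transporter gene, and I would be assuming that the edit does nothing to excitability. A stock built for one job often has other properties, which get credited to the treatment. The production bacterium Bacillus subtilis WB800 has old vector DNA in its chromosome, so it can test positive for a plasmid backbone that nobody has given it.

Could my mice likewise supply the positive result themselves? Heterozygotes of the related Vgat-FlpO line can seize after injection and implantation with no ablation, possibly because the insertion weakens inhibition. That evidence comes from one colony, so for Vgat-Cre it is a suspicion, though reduced transporter expression and easier kindling in a Vgat-Cre line strengthen it. If it holds, Cre-negative controls would have me blame cell loss for the line's own seizures.

I'll take the second option and randomize carrier littermates to caspase or reporter, with identical surgery. Because caspase kills upon expression, I get no clean baseline. To claim that healthy mice became epileptic, I'll need a triggered ablation, preceded by two weeks of recovery and at least a week of continuous video-EEG.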